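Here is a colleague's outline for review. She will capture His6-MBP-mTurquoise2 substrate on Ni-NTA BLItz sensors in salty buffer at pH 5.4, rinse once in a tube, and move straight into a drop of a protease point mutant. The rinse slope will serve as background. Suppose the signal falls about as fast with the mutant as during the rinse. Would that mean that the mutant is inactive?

No, the mutant could be cleaving. With these substrates, signal falls in the first tube wash but stops falling in a following drop wash, so the rinse overestimates reaction drift and can cancel real activity.

After loading, she should wash for 60 seconds in a 250 µL tube and 30 seconds in a 4 µL buffer drop, then digest in a 4 µL drop. A buffer blank and fully inhibited enzyme need identical handling. If they stay nearly flat while the mutant's trace falls, she should call the mutant active.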